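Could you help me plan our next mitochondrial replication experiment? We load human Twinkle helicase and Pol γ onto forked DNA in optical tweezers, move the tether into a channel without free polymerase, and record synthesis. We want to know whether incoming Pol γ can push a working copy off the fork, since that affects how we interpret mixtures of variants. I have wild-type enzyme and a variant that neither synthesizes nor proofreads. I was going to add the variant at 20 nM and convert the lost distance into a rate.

Pair that 20 nM variant condition with 20 nM wild type, and keep your polymerase-free baseline. Lost distance alone cannot give you a rate, because inactive Pol γ might also bind Twinkle and help it stay on DNA. That could hide displacement or even increase the distance. I do not know whether Twinkle behaves this way, so let the controls decide.

1. Measure uninterrupted runs in all three conditions. A similar gain with both proteins suggests a structural benefit. Shorter runs with the variant than with wild type suggest exchange, and runs below baseline point to displacement.
2. Give Twinkle the variant without any active polymerase. Longer unwinding supports stabilization.
3. Assemble forks with the variant, then supply wild type. Failure to start synthesis argues against exchange.
4. Follow bulk products over time with saturating variant. Normal growth that stops near your unchallenged single-molecule total length suggests that the variant enters only after the resident leaves. It also shows that the variant can compete.

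Repeat at higher concentrations before concluding that a working Pol γ cannot be pushed off.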